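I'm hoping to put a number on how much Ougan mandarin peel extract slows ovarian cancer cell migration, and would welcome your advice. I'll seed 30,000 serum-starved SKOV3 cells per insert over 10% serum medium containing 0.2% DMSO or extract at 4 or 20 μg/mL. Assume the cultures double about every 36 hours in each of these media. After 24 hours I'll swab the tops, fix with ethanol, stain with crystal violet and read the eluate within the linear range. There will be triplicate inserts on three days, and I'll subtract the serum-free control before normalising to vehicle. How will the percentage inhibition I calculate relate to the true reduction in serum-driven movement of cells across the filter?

Let me think about what ends up in the eluate. Within the linear range, crystal violet tracks the cells on the underside, which means those that crossed plus any daughters they produced afterwards.

My first question with a peel extract would be whether it kills cells or slows their growth, since either would look like reduced migration. But that needs a difference in net growth between treatments, and your cultures double every 36 hours in all three media. Over 24 hours, that multiplies numbers by about 1.6 at most, and it does so in vehicle and extract wells alike. The factor therefore cancels when you normalise.

Subtracting the serum-free control removes background staining and movement that happens without serum. Those cells may divide less, but with the usual low serum-free signal, that should shift the result by only a few percentage points at most. So you can use 100 × [1 − (extract − serum-free)/(vehicle − serum-free)]. For example, readings of 0.90 for vehicle, 0.50 for extract and 0.10 for serum-free would give 50% inhibition. I'd average the triplicates within each day, calculate inhibition for each dose, and report the mean and spread across the three days.

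Your calculated percentage should closely match the true reduction in serum-driven movement across the filter over 24 hours, at both 4 and 20 μg/mL, with no correction for proliferation needed.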